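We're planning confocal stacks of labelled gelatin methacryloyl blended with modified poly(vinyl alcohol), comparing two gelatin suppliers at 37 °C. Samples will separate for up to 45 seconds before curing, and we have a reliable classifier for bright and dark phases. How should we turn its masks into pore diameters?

A mask records shapes without saying what they are, so a measurement can end up including the wrong objects. In pollen scoring, stained blobs pass for living grains and inflate the viability of certain genotypes.

Your masks may contain gelatin droplets engulfed by coarsening pores. Distance-based methods read these as walls and underestimate diameter, however good the classifier. If only one supplier's gelatin forms them, you could report a spurious difference in pore size.

Inspect the interiors first, then find matrix components entirely surrounded by pore in 3D. Assign them to pore space in a copy, keeping the original for phase fractions. Calculate mean local thickness for a volume-weighted diameter. Validate it by measuring wall to wall manually, ignoring droplets, in stacks with and without them.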